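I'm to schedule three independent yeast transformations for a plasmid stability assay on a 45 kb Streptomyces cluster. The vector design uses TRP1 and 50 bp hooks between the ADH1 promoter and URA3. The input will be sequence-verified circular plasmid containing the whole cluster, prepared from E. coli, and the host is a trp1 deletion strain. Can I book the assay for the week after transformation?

Marker reversion needn't worry me, since the host's gene is deleted.

The hooks make me pause, because they were sized to fit a selection cassette. A targeting element cut down for another component's sake can become the step that stalls everything. In capture from genomic DNA, hooks like these sometimes give nothing, probably because they recombine poorly. For that job I'd put 1 kb arms on either side of the whole promoter–URA3 cassette and cut between promoter and gene, keeping 5-FOA selection.

But that failure needs a recombination step, and I have none. My input is a finished circle with the cluster already inside. Yeast only has to take it up and replicate it, so hook length is irrelevant. I'll keep the construct, do three ordinary transformations on medium lacking tryptophan, and book the following week.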